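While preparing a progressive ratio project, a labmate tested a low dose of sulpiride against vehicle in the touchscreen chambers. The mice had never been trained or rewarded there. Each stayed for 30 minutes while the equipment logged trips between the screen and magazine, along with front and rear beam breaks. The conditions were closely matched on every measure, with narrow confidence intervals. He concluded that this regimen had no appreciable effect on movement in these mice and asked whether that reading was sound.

Counts like these arise as a mouse explores, walking the chamber, inspecting the screen and putting its head into the magazine. What they reveal depends on why the animal makes those trips.

After extensive training, trips between screen and magazine become part of a cued routine. Such routines can survive dopamine blockade that reduces spontaneous movement, so normal task scores in experienced animals are weak reassurance about locomotion.

These mice, however, had never been trained or rewarded in the chamber. They had no practised routine that could conceal suppression, and he measured spontaneous activity directly. His reading is sound.

He should go ahead with the ordinary comparison, reporting the difference between drug and vehicle and its confidence interval for each measure. Raw counts are suitable because every session lasted 30 minutes, and converting them to rates would change nothing. The report can say that movement was not appreciably affected at this dose and delay under these conditions. The project can then proceed to training as planned.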